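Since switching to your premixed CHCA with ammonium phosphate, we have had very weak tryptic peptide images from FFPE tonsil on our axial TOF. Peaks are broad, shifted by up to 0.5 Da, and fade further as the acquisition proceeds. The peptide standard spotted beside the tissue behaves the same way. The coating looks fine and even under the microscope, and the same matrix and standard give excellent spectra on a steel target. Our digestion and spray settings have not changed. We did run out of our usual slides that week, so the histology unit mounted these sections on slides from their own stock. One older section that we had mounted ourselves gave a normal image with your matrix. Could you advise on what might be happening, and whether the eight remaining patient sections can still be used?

The likeliest cause is that the histology slides are ordinary, nonconductive glass. Charge builds up during acquisition, producing broad, shifted and fading peaks on an axial TOF. Your good results on steel and the older section argue strongly against a matrix fault. The eight sections are probably usable, but hold off processing them until you have tested a rescue.

1. Check a bare area on the tissue side with a multimeter. ITO typically reads tens to hundreds of ohms, while plain glass reads open circuit. Check the reverse too, in case an ITO slide was inverted. If the tissue side conducts, clean and check the holder contacts.

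2. If available, use an instrument with a decoupled source, such as a MALDI Q-TOF, Orbitrap or FT-ICR. These tolerate glass much better, making this the safest route.

3. Otherwise, sputter about 5 nm of gold over the matrix and connect the surface to the holder with conductive copper tape. Tape alone rarely fixes the centre. Try this on a failed slide first, recalibrate on the adjacent standard, and check that peaks remain sharp throughout a long run.

Avoid transferring the mounted sections, which risks destroying them. If neither route works, use them for LC-MS/MS or staining and request recuts, supplying your own ITO slides with the coated side marked.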